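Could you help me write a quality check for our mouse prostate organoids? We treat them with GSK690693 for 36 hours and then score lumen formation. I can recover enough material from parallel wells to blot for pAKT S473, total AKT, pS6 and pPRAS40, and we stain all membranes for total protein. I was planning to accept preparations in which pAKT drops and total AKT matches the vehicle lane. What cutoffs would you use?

Change both conditions before choosing numbers. GSK690693 competes with ATP, and long exposure to inhibitors of this class can lower total AKT, so your rule could discard organoids that responded well. These drugs also usually raise pAKT, although GSK690693 reportedly lowers it in some cells. Whether that reflects the compound or the cell type is unclear.

1. Run about three independent pilots at your intended dose for 36 hours, including replicate vehicle wells and a viability assay.
2. Wash away the matrix and judge loading by the protein stain.
3. Calculate (band/stain with drug) / (band/stain with vehicle) separately for all four targets. Avoid relying on pAKT/total AKT, whose denominator may shrink.
4. Use the pilots to establish the direction of pAKT and the downstream reductions that distinguish treatment from vehicle variation. Fix those limits before scoring lumens.
5. Accept evenly loaded preparations in which pS6 falls and pPRAS40 confirms inhibition. Record total AKT, but let a preparation pass whether that band weakens or holds steady.

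Repeat the pilots if you change the dose, duration or organoid line.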